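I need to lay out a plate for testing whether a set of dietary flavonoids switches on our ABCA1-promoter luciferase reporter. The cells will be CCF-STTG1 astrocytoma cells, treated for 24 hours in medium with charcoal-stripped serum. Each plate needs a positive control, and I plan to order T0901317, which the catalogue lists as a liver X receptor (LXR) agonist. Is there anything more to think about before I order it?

Picking by catalogue description goes wrong when the description stands in for an unknown cellular response. BE1218, GSK2033 and SR9238 are all called inverse agonists, yet BE1218 partly turns this reporter on while the other two turn it down. If I were pooling those, I would sort them against vehicle first.

But my only purchase by label is T0901317, which reliably activates this reporter in these cells with stripped serum. Its description and its behaviour agree. I'll order it and put it on every plate beside the vehicle wells.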